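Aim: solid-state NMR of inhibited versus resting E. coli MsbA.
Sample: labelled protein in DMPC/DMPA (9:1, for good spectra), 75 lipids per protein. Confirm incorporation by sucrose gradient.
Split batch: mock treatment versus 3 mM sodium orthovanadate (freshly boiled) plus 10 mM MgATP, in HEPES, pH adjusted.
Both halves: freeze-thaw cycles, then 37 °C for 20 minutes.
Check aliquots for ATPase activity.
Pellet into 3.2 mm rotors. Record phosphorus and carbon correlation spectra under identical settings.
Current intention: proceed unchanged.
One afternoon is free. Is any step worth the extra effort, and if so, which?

The main way to get two good spectra and a misleading comparison would be for the inhibited rotor to contain a large fraction of untrapped MsbA. Reconstitution can leave some nucleotide-binding domains facing the vesicle interior, where they would escape both the vanadate and an assay using external ATP. Your freeze-thaw cycles address that by letting the reagents inside before the incubation. At 37 °C the mostly DMPC bilayer is fluid, allowing the turnover needed to trap ADP with vanadate, and the ATPase comparison will show whether you had active protein that became inhibited.

The inhibitor chemistry also looks sound. Fresh boiling breaks down decavanadate, HEPES interacts little with vanadate, and adjusting the pH prevents the ATP addition from acidifying one half. Loss of trapping during acquisition is a risk, but the complex is generally long-lived, and you have no wash step removing the excess vanadate. The phosphorus spectra give you evidence from the rotor itself, since immobilized nucleotide can be distinguished from free nucleotide by cross-polarization. Lipid phosphorus will be strong, but its main signals lie downfield of the expected ADP resonances.

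Could the treatment change the membrane and masquerade as a protein response? Magnesium binds phosphatidic acid, so 10 mM free magnesium would give me pause. Here it comes with ATP, which chelates most of it, and DMPA is only a tenth of the lipid. That leaves too little reason to spend the afternoon on a separate lipid series. Likewise, 75 lipids per protein is crowded but reasonable for solid-state NMR, and the gradient and activity assay already test whether that preparation is incorporated and functional. Splitting one batch and giving both halves the same thermal history takes care of most remaining preparation differences.

An extra test would largely duplicate information you are already collecting, while using up labelled protein. I don't see a step that earns the free afternoon, so proceed unchanged.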